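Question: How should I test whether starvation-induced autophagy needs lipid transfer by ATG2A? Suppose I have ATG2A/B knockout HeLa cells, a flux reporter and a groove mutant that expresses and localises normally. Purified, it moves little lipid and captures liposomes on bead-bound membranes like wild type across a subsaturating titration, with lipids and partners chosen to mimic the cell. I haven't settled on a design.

Best answer: You would be letting one mutant stand for the loss of one activity. That misleads when the change also damages a second activity, whose loss is then charged to the first. Some published transfer-deficient ATG2A mutants appear to tether membranes poorly too, despite their label, and normal expression and localisation can't rule that out. Failed rescue would then exaggerate the role of transfer.

But that requires a tethering defect, and your liposome capture shows intact tethering under relevant conditions.

So do the ordinary rescue. Introduce empty vector, wild type and mutant at matched expression, starve the cells and compare flux. If wild type rescues and the mutant doesn't, report that the data support a requirement for lipid transfer, with no tethering caveat.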